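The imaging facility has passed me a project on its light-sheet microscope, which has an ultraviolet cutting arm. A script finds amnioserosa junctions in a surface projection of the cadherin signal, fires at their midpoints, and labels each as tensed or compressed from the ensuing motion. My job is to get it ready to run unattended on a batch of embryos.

The script can't see what lies under its targets, and here that is often a nucleus, sometimes a neighbouring cell's. Nuclear hits are linked to outward motion in this otherwise inward-moving tissue, so its "tensed" calls could be injuries.

I'll add a histone-RFP channel, segment nuclei in a fresh stack, and reject targets above a nucleus or within the damage radius from pilot shots. A second stack will let me score hits blind before accepting any outward call. Since causation is unproven, I'll program some intentional hits to test the link on this instrument.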